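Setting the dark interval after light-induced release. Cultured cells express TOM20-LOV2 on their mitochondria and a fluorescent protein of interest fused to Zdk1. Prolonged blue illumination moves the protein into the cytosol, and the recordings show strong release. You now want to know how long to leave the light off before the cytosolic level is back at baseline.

No waiting time guarantees baseline. LOV2 resets within tens of seconds, but plain TOM20-LOV2 tends to aggregate, so well-released cargo may stay cytosolic. Pilot your full exposure, allow about half an hour of darkness, and check each cell for falling cytosolic signal and renewed mitochondrial labeling. If recapture is incomplete, insert moxBFP, flanked by coiled-coil linkers, between TOM20 and LOV2. Even then, expect only about half the cells to recover, so record at least double. This advice rests on Zdk1-GEF-H1 in one cell line, so keep your anchor if the pilot shows full recapture.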